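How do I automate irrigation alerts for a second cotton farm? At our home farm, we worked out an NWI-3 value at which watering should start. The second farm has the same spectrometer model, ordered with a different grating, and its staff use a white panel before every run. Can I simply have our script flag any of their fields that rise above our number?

Convert their readings to your instrument's scale first. Different gratings can offset 970 nm indices despite the panel, triggering irrigation early or late. A 2% band-ratio error shifts NWI-3 about 0.01. Evidence on real offsets is scant, so measure yours.

Scan the same cotton simultaneously with both units, from wet to dry, matching height, view, panel and smoothing. Add the average difference (yours minus theirs) to their readings, or use Deming regression if it changes with index level. Confirm on other plots, and treat readings within calibration uncertainty of the threshold as borderline.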